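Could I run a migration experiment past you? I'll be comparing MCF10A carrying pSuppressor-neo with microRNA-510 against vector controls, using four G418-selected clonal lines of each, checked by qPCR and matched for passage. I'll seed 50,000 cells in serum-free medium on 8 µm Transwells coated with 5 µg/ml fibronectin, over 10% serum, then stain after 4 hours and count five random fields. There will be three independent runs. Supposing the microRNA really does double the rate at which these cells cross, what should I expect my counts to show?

My first thought is that any one clone can be unusually motile, because of where the plasmid landed or what its founder cell was like. With one line per group, that could easily pass for a microRNA effect. But you have four of each, and the controls went through the same selection and cloning. To fake a doubling, fast founders would have to fall mostly in one group by chance, which is unlikely, and a single odd line will stand out when you plot the clones separately. I'm comfortable with that.

Four hours is too short for proliferation to contribute much, so the counts should track crossing. While only a minority of the cells have crossed, doubling the rate nearly doubles the count. For example, 10% crossing in controls would become about 19%.

Average the fields and runs for each clone, and compare four values against four. You should see roughly twice as many cells per field with microRNA-510, say close to 100 if controls give 50, with some scatter between clones.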